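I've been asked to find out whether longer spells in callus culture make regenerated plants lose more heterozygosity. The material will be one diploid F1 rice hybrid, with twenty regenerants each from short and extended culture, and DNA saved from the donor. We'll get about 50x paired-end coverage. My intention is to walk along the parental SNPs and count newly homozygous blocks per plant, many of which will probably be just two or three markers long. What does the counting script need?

It needs a minimum number of SNPs per block, or my comparison could be dominated by its weakest calls. Hybrid yeast is the warning here. Blocks under ten SNPs sometimes have genotypes that differ from those of the same line's spores, while blocks of ten or more match. The diploid calls might be at fault. It happens with higher coverage than mine and careful mapping, so tidy alignments won't vouch for a block.

I'll make the minimum adjustable and set it to ten until I see how rice and our caller behave. It will count markers, whatever the distance between them. A second run at two will show whether the culture effect depends on small blocks.

For calibration, I'll order Sanger reads across about ten small blocks and a few large ones, expecting a heterozygous donor and a homozygous regenerant wherever an event is real. Relaxing the setting would need a broader check.

The script will write two files, one for blocks that reach ten SNPs or are confirmed and one for candidates, which may include real events. I'll test culture duration on the first and put the cutoff in the legend.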